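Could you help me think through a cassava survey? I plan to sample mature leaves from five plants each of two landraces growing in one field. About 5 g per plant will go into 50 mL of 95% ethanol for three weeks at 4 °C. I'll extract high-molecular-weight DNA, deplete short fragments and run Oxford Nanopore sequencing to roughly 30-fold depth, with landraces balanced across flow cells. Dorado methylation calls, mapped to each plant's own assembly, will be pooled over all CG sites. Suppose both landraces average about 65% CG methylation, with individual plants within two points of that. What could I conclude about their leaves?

Nanopore methylation calling was developed largely around mammalian and synthetic DNA, so it is worth checking what carries over to your leaves. It needs native DNA with its methyl groups intact. Could three weeks in ethanol disturb that? Cold 95% ethanol suppresses enzyme activity, 5-methylcytosine is chemically stable, and the solvent is removed before sequencing. Storage might shorten your reads, but shifting the average appreciably would require altering a sizeable fraction of cytosines, which is implausible.

Leaves also differ from mammalian material in having abundant non-CG methylation and essentially unmethylated chloroplast DNA. The modified base at CG sites is the same, so neighbouring marks should cause only modest calling bias, shared by both landraces. Chloroplast reads could lower a pooled figure by roughly three points if they supplied 5% of calls, but the usual restriction to nuclear contigs removes them.

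You could conclude that mature leaves of these two landraces, in this field, have similar overall CG methylation, about 65%, with any average difference unlikely to exceed a few points. Individual genes or transposons could still differ substantially, as could CHG and CHH methylation, because a pooled CG figure doesn't resolve those.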